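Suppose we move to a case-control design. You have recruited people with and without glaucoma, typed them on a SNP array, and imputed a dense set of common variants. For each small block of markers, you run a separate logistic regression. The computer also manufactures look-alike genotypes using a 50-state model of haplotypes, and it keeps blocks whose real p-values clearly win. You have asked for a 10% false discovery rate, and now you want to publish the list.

Those look-alikes are hidden Markov knockoffs, and with separate block tests they can exceed your 10%. Fifty states won't guarantee safety, and neither will common variants.

So build them by sequential regression. Predict each marker from neighbors outside its tight cluster, along with their knockoffs so far, and add back permuted residuals.

Will that work on your array? You must check generator and score together. Simulate hundreds of disease outcomes from known causal markers, rerun everything, and average the fraction of chosen blocks without one. Empty lists count as zero. Publish that rate alongside your list.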